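A control that nudges the outcome the way your treatment does will make the treatment look feeble. Psychologists meet this when inducing detachment. Their comparison group watches a peaceful nature film, but solitary viewing in a dim room is itself somewhat detaching, and the gap between the groups narrows.

Pharmacologists meet it when dissolving an anti-infective in DMSO and polyethylene glycol. Those solvents can curb bacteria and inflammation in mice, so the animals given solvent alone are partly treated, and the drug has less left to cure.

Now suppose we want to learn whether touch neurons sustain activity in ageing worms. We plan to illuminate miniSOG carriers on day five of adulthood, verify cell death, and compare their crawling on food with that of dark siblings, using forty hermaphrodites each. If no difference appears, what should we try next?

Ask what the comparison animals received. Like the film audience and the solvent group, they got something: the transgene. Should it slow them, we would mistake two impaired groups for two healthy ones, and more worms wouldn't help.

It happens that miniSOG in these neurons can hamper crawling even in the dark. Nobody knows why, and labs report different outcomes. So next, record dark carriers alongside age-matched noncarriers of the same background, all undisturbed hermaphrodites on food. Add illuminated noncarriers, and a mec-4 mutant to see whether slowing is detectable at this age. If the dark carriers are sluggish, try a lower-expression line.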